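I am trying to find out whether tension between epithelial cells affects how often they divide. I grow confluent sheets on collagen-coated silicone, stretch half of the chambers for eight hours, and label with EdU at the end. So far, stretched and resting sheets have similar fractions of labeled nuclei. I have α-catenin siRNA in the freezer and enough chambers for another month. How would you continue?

Your counts come from cells pulled in two places, at their junctions and at their attachments to collagen. Junctional load can restrain proliferation while matrix load promotes it through focal adhesion kinase (FAK), even when focal adhesions are barely visible. If these cancel, your siRNA has no net effect to abolish.

Make the comparison with FAK blocked. Prepare static and stretched chambers for vehicle, inhibitor, inhibitor plus control siRNA, and inhibitor plus α-catenin siRNA. Add PF-573228, initially 10 µM, two hours before stretching and leave it in, treating static partners identically. Hold 20% stretch for eight hours, with 10 µM EdU during the last two.

Divide each stretched EdU fraction by its static partner's, and compare log ratios across at least four experiments. Hidden junctional inhibition predicts a ratio near one with vehicle, below one with inhibitor, and near one again when α-catenin is also depleted.

Results differ between labs, so check the direction in your cells, and stain basal FAK phospho-Tyr925 to see whether stretch raises it and the drug prevents that rise.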